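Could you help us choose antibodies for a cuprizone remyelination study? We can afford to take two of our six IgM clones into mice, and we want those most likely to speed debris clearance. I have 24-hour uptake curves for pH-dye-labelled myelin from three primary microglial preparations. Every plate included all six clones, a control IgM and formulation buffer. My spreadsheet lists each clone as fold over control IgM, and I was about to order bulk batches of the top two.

Recalculate every clone against the buffer wells before ordering anything. Control IgM can suppress uptake, which preserves your ranking but could make even six inactive clones look effective. Using background-subtracted curve areas, compute clone/buffer, control/buffer and clone/control for each preparation, then obtain confidence intervals from the logs. Shortlist clones whose clone/buffer interval sits above 1, showing increased uptake, and whose clone/control interval does too, showing specificity. Control/buffer reveals whether your particular control suppresses. Advance the best two that qualify. If none does, these data do not yet justify using mice.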